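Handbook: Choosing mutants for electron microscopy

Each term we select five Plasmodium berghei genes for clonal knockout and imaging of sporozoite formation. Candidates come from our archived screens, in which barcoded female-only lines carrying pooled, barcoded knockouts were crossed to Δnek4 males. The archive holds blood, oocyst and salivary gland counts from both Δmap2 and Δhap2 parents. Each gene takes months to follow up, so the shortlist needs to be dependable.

1. Before ranking genes, compute the background barcode's fraction of background plus target reads for every stage and replicate. It should remain near 50%, and rankings alone can hide a parental defect acting after fertilization.
2. Mark screens as provisional if that fraction declines or scatters in mosquitoes. Δmap2 tends to do both in oocysts and glands despite stable blood values.
3. Favor Δhap2 screens, checking them too, because evidence for this preference is sparse.
4. Retest provisional candidates in a parent that passes before booking microscopy, because renormalizing cannot remove genetic interactions.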